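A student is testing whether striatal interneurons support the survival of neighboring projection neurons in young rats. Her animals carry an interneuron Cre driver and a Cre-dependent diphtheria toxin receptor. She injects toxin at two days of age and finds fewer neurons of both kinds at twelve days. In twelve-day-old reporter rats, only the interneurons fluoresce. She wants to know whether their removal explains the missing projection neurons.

**1. Most people would first consult the day 12 reporter and declare the projection neurons safe from the toxin. Why is that insufficient?**

Although recombination cannot be undone, fluorescence can drop below detection. Cells that look blank on day 12 may have carried receptor on day 2, and a small amount suffices for killing. Even a faintly labeled population can lose around half its cells. Her most useful step is therefore to map the reporter on day 2, throughout the striatum and connected regions, and list every labeled population as a possible direct target.

**2. How should she establish which populations actually die?**

Labeling does not guarantee ablation, so she should collect brains every day through day 12 and stain for dying cells and gathering microglia. Unintended death can crest five to six days after dosing and quickly subside, escaping both an early check and a final one. That timing rests on limited evidence from one mouse driver, so her own series must establish it in rats.

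She should then count survivors of each cell type in fixed-width strips at matched levels and report 100 × ablated count / control count. The controls are Cre-negative littermates that also received toxin. To assess specificity, she should use populations that were unlabeled on day 2.

**3. If another population proves to be labeled at dosing, how can she assign the cause?**

She needs two further lesions. First, she should remove the interneurons by a route that does not use this driver. Second, she should remove only the unintended population. She can attribute the deficit to interneuron loss if the first reproduces it and the second does not. If the projection neurons themselves were labeled, direct killing becomes the leading explanation, although lost support could still contribute. The driver-independent lesion tests that contribution.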